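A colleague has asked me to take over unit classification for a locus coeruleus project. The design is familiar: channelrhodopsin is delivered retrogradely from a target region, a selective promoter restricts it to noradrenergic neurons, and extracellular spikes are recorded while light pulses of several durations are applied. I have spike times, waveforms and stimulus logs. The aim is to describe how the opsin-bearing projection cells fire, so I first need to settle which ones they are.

Driving noradrenergic locus coeruleus cells appears to inhibit their opsin-free neighbours rather than excite them. That removes my usual reason for a latency cutoff, which is to reject synaptically driven spikes. Delay and jitter here mostly tell me that a small photocurrent is charging a slow membrane. Insisting on short-pulse locking could cost a third to a half of the light-excited units, and parking them under "ambiguous" would cost just as many.

What I need, then, is ten to twenty 1 s pulses per unit, with counts paired against the second before each. A consistent rise at p < 0.01 on a paired permutation test, with an unchanged waveform, earns a tag however late the spikes come. I'll save "ambiguous" for bad isolation, erratic responses or uncertain illumination. Units that stay flat or slow down beside responders are untagged, although incomplete labelling means they might still project there.

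This rests on few cells, and findings elsewhere are mixed. I should verify selectivity with dopamine β-hydroxylase staining, look for light responses in opsin-free animals, and seek antidromic collisions wherever one cell's identity matters.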